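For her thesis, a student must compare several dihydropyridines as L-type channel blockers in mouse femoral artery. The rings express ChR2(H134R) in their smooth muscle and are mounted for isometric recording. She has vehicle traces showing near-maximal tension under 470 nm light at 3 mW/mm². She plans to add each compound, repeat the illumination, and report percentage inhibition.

Reporting those percentages straight away would probably understate every effective compound's block.

Question 1. Why could a fully blocked artery still contract?

Answer. Strong illumination apparently admits enough calcium through ChR2 to bypass L-type channels, leaving force nearly intact. That explanation rests on pharmacology, but she can check for surviving contraction herself with nifedipine.

Question 2. How should she choose her stimulus?

Answer. She should record seven-minute responses from 0.01 to 7 mW/mm², measured at the tissue, with and without 1 µM nifedipine, which should nearly abolish KCl contraction. She fits each curve to T = Tmax/[1 + (EL50/I)^s], with intensity I, half-maximal intensity EL50, and slope s. She then tests fresh rings below the highest intensity where 1 − T(nifedipine)/T(control) is at least 0.95, even though force is submaximal.

Question 3. Could she simply borrow a setting used for aorta?

Answer. No. Expression and light delivery vary, so each vessel type, mouse line, and rig needs its own pair of curves. If hers permit more than 0.1 mW/mm², she must still rule out intracellular alkalinization, because ChR2 also conducts protons.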